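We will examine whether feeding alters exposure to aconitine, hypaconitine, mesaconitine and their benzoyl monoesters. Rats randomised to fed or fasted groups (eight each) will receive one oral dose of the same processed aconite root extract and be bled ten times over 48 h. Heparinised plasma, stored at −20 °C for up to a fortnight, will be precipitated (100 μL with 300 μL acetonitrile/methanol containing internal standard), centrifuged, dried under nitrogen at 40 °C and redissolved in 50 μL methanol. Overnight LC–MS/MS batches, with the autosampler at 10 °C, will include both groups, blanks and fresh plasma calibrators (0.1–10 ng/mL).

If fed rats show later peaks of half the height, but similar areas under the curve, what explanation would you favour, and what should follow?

Let's put the rates side by side. A fasted rat empties liquid from its stomach in roughly tens of minutes, whereas a meal can stretch this to hours. These weak bases are ionised in stomach acid and absorbed mainly in the intestine. With an illustrative elimination half-life of three hours, slowing the absorption half-time from 15 minutes to three hours moves the peak from about one hour to four and roughly halves it, leaving the area unchanged.

Could we be seeing chemistry instead? The diesters can hydrolyse to monoesters in plasma and react with methanol, and fresh calibrators won't correct for storage losses. But we would need about 50% loss, selectively in early fed samples, plus higher late concentrations to restore the area. Freezing and a night at 10 °C should allow much less than that, and both groups share the batches. Shared losses would scale the curves without moving their peaks.

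Do we run out of assay range? We concentrate twofold, and a peak of a few ng/mL gives us roughly five half-lives above 0.1 ng/mL, leaving only a few percent of the area unseen. Peaks above 10 ng/mL need dilution, but any detector saturation would flatten the taller fasted peaks and understate the difference.

So we favour slower absorption through delayed gastric emptying, with little change in its extent. We should report fed-to-fasted peak and area ratios for each alkaloid, checking that early bleeds bracket the fasted peak and that extrapolated tails are small, alongside routine stability controls. To test the mechanism, we can add an emptying marker such as paracetamol, or dose into the duodenum, where the delay should largely disappear. Feeding should be standardised in later work. Lower peaks may reduce acute cardiotoxicity, but we would need ECG measurements before calling fed dosing safer.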